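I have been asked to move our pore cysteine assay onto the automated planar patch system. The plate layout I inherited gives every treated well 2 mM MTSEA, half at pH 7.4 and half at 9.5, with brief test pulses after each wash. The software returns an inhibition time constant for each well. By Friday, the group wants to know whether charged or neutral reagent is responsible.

I need 0.1 mM wells at both pH values. At 2 mM, slow uncovering of the cysteine could cap the rate, so tenfold less cation might only double τ, and more reactive thiolate might gain me nothing. I could wrongly rule out the cation. That behavior is thinly documented, but dilution will test it here.

I'll calculate charged concentration as total/(1 + 10^(pH − 8.5)), taking the remainder as neutral. Then I'll fit τ = a + b/C for each, letting a float, and favor whichever lines up every condition in rising order.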